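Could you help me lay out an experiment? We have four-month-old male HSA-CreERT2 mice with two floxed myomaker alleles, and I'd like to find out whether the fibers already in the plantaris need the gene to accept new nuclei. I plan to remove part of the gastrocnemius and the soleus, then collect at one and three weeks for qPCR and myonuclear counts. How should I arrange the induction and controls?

Your fibers will be gaining nuclei from the very lineage on which myomaker expression depends. Tamoxifen continued after surgery lowers whole-muscle myomaker mRNA, probably by deleting in those nuclei, though it also means more drug overall. Ending beforehand leaves the mRNA undiminished, so don't answer an unchanged qPCR with boosters.

Try 0.075 mg/g intraperitoneally once daily for five days, with nothing after surgery. A two-week gap before operating is a reasonable precaution. Experience differs from lab to lab, so add a vehicle group and one receiving the same five doses split around surgery, and compare their mRNA.

Run PCR for the deleted allele on unoperated fibers and on unfused myogenic cells sorted between days three and seven, including those differentiating. If only the split course deletes in unfused cells, it has lost fiber specificity. Spared cells may still recombine once fused.

Finally, measure how much transcript returns in isolated fibers at each harvest. Base your answer on the early-dosed mice, and trust normal nuclear counts only where fiber deletion is strong and little expression returns.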